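A protein fixed to a short DNA fork can halve the unwinding produced by the CMG helicase. This looks like failure to pass an obstacle, yet the inhibition disappears if the helicase is loaded first. The protein probably hinders loading, which the assay requires as well as passage. In general, a signal that depends on two events can be lost even when the interesting one is unimpaired.

**Worked case**

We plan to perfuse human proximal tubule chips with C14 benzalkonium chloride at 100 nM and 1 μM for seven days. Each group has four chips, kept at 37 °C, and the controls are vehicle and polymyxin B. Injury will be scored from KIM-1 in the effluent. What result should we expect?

This score also rests on two events, so its absence cannot tell us which failed. Injury corresponds to passage, the marker's expression and shedding to loading, and effluent KIM-1 to unwound DNA. Any mistake from the second requirement will favour apparent safety.

Whether this compound exposes the weakness has to be known from experiment. The evidence is slender, but expect increased death at 100 nM, flat KIM-1 even at 1 μM, and a rise with polymyxin B. Reduced shedding is a possible, unproven explanation.

The control thus vouches only for polymyxin-type injury. No change in the order of additions is known to help here, so add another readout. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, incubate for 10 minutes at 37 °C, and count dead cells against nuclei. Before calling any dose uninjurious, also confirm exposure by LC–MS/MS, including lysates and metabolites, because the parent compound can be undetectable in effluent.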